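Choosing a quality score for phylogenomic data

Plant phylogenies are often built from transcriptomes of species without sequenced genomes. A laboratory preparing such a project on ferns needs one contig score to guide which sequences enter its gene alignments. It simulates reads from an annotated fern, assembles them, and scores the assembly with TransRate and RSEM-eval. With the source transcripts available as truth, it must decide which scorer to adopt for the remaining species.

Base the decision on two comparisons reported together, one retaining the bottom-scored contigs and one excluding them. Read-based scorers make overlapping contigs compete for reads. A short contig wholly covered by a longer one may be left unsupported and receive the lowest score even though its sequence is right. Since alignment accuracy takes no account of redundancy, an accumulation of these contigs can weaken one scorer's correlation far more than the other's, enough to invert their order.

Begin by establishing accuracy. Link contigs to transcripts through reciprocal best alignments, and record unmatched contigs separately without assuming that they are errors. Divide correct bases by contig length to obtain P and by transcript length to obtain R. Accuracy is F = 2PR/(P + R).

Next, graph each score against F, watching for a floor of points that continues to high accuracy. Define this floor as the minimum value for TransRate and, provisionally, an impact of zero or less for RSEM-eval. Test the definition against assigned read counts, and reserve any clamping for display. Because misassemblies also reach the floor, establish the cause by verifying that its accurate members are nearly devoid of reads and contained in other contigs.

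Then compute each scorer's Spearman correlation over all matched contigs, assigning average ranks to ties. Exclude every contig on either floor and recompute both on the shared remainder. For each analysis, report the number of contigs, both coefficients and their difference with a paired bootstrap interval. State the floor definitions and how many contigs each captured.

The complete set describes the scores as the pipeline will receive them. The remainder describes grading among read-supported contigs, and is insufficient alone because it was selected using those same scores. Agreement justifies naming a preferred scorer, while disagreement should be reported as a ranking that depends on bottom-scored contigs. With a thinly populated floor, expect little difference. How often reversals occur across assemblers is not well established, so the laboratory should run the comparison with the assembler it intends to use.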